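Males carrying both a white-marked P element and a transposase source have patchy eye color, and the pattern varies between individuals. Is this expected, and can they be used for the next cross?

Yes, that's expected, and these are the males you want. A source such as Δ2-3 is active in somatic cells too, so the element excises or moves independently in different eye cell clones, giving each male his own pattern. It's a good sign that the element is also moving in the germline.

- Cross one male per vial to about three virgin balancer females carrying a white mutation.
- Select against the transposase chromosome in the progeny so new events stay stable.
- For excisions, pick white-eyed flies that inherited the original P chromosome. For new insertions, pick pigmented flies that didn't.

If the element is on the X, recover excisions through daughters. Number the vials and keep one event per father, because siblings may share the same event.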